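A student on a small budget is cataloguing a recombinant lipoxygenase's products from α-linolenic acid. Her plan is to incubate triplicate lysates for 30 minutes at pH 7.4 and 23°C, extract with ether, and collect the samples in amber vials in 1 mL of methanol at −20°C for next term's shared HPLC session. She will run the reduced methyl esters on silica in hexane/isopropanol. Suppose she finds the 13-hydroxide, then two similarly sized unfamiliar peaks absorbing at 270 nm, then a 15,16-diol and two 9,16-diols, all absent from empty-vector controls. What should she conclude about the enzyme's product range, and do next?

The 13-hydroxide supports ordinary 13-lipoxygenation, and the empty-vector controls make host activity alone an unlikely source of the other peaks. Those controls cannot show that the enzyme made each compound directly, however, because they contain no enzymatic intermediate to decompose.

Absorbance at 270 nm suggests a conjugated triene. Double oxygenation could give 9,16-diols with that chromophore, but explains the 15,16-diol poorly. Hydrolysis of an unstable allylic 15,16-epoxide would account for all three. Methanol attacking the same epoxide would give two 9-methoxy-16-hydroxy epimers in similar amounts. With one free hydroxyl and an ether, these should elute on silica between the hydroxide and the diols, just where the unfamiliar pair appears. Ketodienes absorb nearby, but would show a broad band without a triene's shoulders and would not survive borohydride, if that is the reductant.

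One millilitre of methanol is about 25 mmol, against probably less than a micromole of product, and months at −20°C allow ample time for reaction. Amber glass offers no protection against this. The main doubt is whether enough epoxide would reach the vial, since its lifetime in buffer may be seconds to minutes against a 30-minute incubation. Continued turnover or shelter by lysate protein and lipid could preserve some, and tens of nanograms of a triene are detectable. Methanol adducts are therefore the leading explanation, though unproven.

She should report 13-oxygenation and probable epoxide formation, leaving the unfamiliar pair off the list of enzyme products and treating the diols as likely hydrolysis products. Shortly before an HPLC session, she should split one fresh ether extract, taking half into methanol and half into aqueous acetonitrile, and let both stand overnight before identical reduction and methylation. If the pair appears only in the methanol half, with more diols in the other, it can be assigned to solvent trapping.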